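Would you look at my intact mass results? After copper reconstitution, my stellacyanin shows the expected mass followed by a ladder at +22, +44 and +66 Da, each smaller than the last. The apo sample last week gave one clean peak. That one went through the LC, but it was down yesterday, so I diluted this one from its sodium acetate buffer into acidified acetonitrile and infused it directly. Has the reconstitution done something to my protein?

Your protein is almost certainly fine. Steps of 22 Da are sodium adducts, each a sodium replacing a proton. The LC desalted last week's sample, whereas direct infusion carried the sodium acetate into the source.

For a clean spectrum, wait for the LC or desalt with a C4 tip, washing with 0.1% formic acid and eluting in 50 to 70% acetonitrile with the same acid.

Acidified acetonitrile normally strips the copper, so this run won't tell you whether loading worked. For that, check the blue band near 605 nm, or exchange twice into 50 mM ammonium acetate and spray without acid or solvent, looking for about 62 Da above the apo mass.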